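Why does the protease Alcalase cut plasma proteins more thoroughly after dialysis? Blood plasma contains small solutes, possibly salts, that suppress cleavage, and dialysis removes them. In general, a substrate from a crude source may arrive with something that restrains the enzyme meant to digest it.

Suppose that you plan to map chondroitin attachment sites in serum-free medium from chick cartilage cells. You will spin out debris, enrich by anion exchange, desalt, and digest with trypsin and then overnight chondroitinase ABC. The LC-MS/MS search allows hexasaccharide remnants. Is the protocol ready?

Here too an enzyme meets a mixture, and may be slowed by it.

| Part | Plasma | Medium |
|---|---|---|
| Enzyme | Alcalase | Chondroitinase |
| Inhibitor | Small solutes | Co-enriched nucleic acids |
| Loss | Less cleavage | Unrecognised sites |

With insulinoma medium, nucleic acids can make octasaccharides outnumber hexasaccharides. For cartilage cells this is a suspicion, which should be checked before the main run.

Large nucleic acids won't dialyse away, so cut them first. Give one desalted aliquot benzonase for two hours at 37 °C with 2 mM MgCl2, heat-inactivate and ultrafilter before the lyase. Compare it with an untreated aliquot, searching both for up to four extra disaccharides of 379.1115 Da each. Keep the nuclease if the hexasaccharide share rises.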